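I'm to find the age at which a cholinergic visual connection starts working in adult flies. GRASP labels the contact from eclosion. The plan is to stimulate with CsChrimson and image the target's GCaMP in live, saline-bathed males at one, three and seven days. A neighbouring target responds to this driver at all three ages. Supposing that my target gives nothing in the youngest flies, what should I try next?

Too little opsin in young animals is the obvious thought, but the neighbour's response rules out a failure to stimulate.

What bothers me is that I'm dating one component from the behaviour of the whole assembly. When an output reflects both a drive and a brake, its absence can mean either no drive or plenty of brake. My drive is the visual input, and my brake is whatever inhibition the intact brain supplies. That can hide a fly connection completely across several stimulation patterns, so more frequencies wouldn't settle anything. The neighbour needn't receive the same inhibition, either. I could date the onset too late and describe the maturation of a pathway that worked all along.

I don't know that young flies are masked in this way, so that is what I'll test. After the saline recording, I'll leave the brain for 15 minutes in 150 µM picrotoxin with 50 µM CGP54626, then deliver the same trains with the blockers still on, imaging dendrites at the contact. I'll try 300 µM picrotoxin too. Each age needs its own drug-treated controls without retinal, since releasing inhibition brings out spontaneous events. If day-one dendrites then follow the stimulus and controls don't, I'll report a pathway already functional but suppressed in saline. If they stay quiet, I'll leave that age undecided.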